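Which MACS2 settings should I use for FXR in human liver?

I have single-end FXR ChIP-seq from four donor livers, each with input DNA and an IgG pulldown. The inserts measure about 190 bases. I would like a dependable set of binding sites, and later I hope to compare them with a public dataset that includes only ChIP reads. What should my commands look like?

The standard advice is to supply the matched input and trust the result, but input can add large numbers of weak peaks. MACS2 tests coverage against the larger of the genome-wide and local background rates. Without a control, the local rate comes from 10 kb of surrounding ChIP. With one, it comes from the control, so sparse or uneven coverage there can make noise look significant. Test your controls this way.

1. Pin the fragment length, since a bad automatic estimate can itself change the count severalfold. Start with `macs2 callpeak -t chip.bam -g 2.7e9 --nomodel --extsize 190 -q 0.05 -n none`.

2. Run it again under new names, once adding `-c input.bam` and once adding `-c igg.bam`. Filter all outputs against the blacklist.

3. Tabulate counts and overlaps. Be wary of a control that yields several times more peaks.

4. Repeat with `-q 0.01` and with `-g 2.45e9`. Big shifts mean that many calls are marginal.

5. Inspect the shared peaks and each run's unique peaks as separate sets. This is the deciding step, because good shared peaks can conceal bad extras. For each set, compare ChIP coverage at summits and flanks, and compare FXR motif frequency with matched random regions.

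6. Keep a control that mostly removes artifacts or adds convincing sites. If its additions are mostly flat and lack the motif, use the no-control peaks, discarding any with an obvious matching pileup in the control.

7. Verify that established targets such as NR0B2 remain, and report the counts from all runs.

For the public comparison, process everything alike. No control, a fixed fragment length, Q ≤ 0.05, and a single genome size make a sensible start.

The evidence here is slim, and the disputed peaks lack experimental validation. Let your inspection decide, because dropping controls is not known to be better in general.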